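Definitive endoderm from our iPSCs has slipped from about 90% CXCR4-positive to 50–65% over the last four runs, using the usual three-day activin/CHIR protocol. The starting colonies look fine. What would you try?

I'd start with fresh activin A and CHIR, since a sustained drop in a working protocol most often comes from a weakened reagent or a new lot. Check what changed four runs ago, including the basal medium and supplement. Use activin at 100 ng/mL from single-use aliquots stored with carrier protein, and CHIR at your usual dose, typically 3 µM for the first 24 hours only. If you normally use B27 without insulin, check the bottle, because insulin signalling suppresses endoderm.

Starting density is my next suspect. Colonies can look fine while growing faster and being too crowded on day zero. Seed counted single cells with 10 µM Y-27632 overnight, at half, one and one and a half times your usual density. If you don't normally count, centre the range on 100,000 cells per cm².

The third possibility is drift in the line. Culture-acquired changes such as 20q11.21 gain can alter differentiation without spoiling morphology. Thaw a vial from when you were getting 90%, give it two passages to recover, and test the current culture for mycoplasma meanwhile.

You can separate these on one plate by comparing current and early cells in old and fresh reagents, with the density series in fresh reagents. If fresh reagents rescue both, replace the stocks. If only the early cells work, retire the current culture and check the replacement for common copy number changes before banking it.

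Stain a spare well for SOX17 and OCT4 too. If around 90% are SOX17-positive, suspect the CXCR4 measurement, and try fresh antibody and a short Accutase harvest. Persistent OCT4 patches suggest crowding or too little CHIR, while cells lacking both markers suggest mesoderm from weak activin or too much CHIR.

If nothing restores it, titrate CHIR from 2 to 5 µM and try 100 to 250 nM LDN193189 after the first day to suppress mesoderm. For a run you need to use now, a fourth day of activin or CXCR4 bead enrichment may salvage it.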